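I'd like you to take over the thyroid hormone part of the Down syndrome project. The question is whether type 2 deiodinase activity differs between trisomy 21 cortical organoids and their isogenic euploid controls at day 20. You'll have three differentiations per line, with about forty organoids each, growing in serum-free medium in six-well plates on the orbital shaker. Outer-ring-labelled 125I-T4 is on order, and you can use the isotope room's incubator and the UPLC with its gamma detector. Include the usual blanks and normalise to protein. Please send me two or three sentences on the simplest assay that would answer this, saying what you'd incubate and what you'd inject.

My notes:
The tempting version is to add tracer to the wells, leave them in the isotope room overnight and inject medium. Would that measure D2? Serum-free cortical medium usually means B27 or something similar, which brings albumin and T3. Albumin binds T4, leaving little free, and what is free still needs transporters to get in. A difference between lines could therefore reflect uptake. Washing and breaking the tissue removes both complications.

Day 20 organoids are also mostly early neuroepithelium, with essentially none of the astrocytes that supply much of the mature brain's D2. I should expect modest D2 and possibly plenty of D3, which would turn my substrate into reverse T3 and my product into T2. The UPLC can separate those, but it can't undo the competition. In a sonicate I can swamp D3 with cold T3 and supply DTT as cofactor. D1 should be negligible in neural tissue, so it needs no separate experiment.

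Is there enough material? Single organoids might be marginal, but pooling twenty or so in a small volume should give enough protein for duplicates and blanks. That leaves three independent values per line, adequate for a large difference, though not a subtle one.

The tracer will contain some free iodide, increasing with storage, but the usual blanks cover that. Since either outer-ring iodine can be removed, D2 should yield roughly equal labelled iodide and T3, which I'll see in the same run.

I'm fairly confident in sonicates, with low activity the remaining risk, so I'll send this: "I'd incubate sonicates of washed, pooled day 20 organoids from each differentiation, about 100 µg protein, for two hours at 37°C in phosphate/EDTA with 20 mM DTT, 1 nM T4 containing tracer and 1 µM cold T3 to block D3. I'd stop with cold ethanol, spin and inject the diluted supernatant, reporting blank-subtracted T3 formation per milligram per hour."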